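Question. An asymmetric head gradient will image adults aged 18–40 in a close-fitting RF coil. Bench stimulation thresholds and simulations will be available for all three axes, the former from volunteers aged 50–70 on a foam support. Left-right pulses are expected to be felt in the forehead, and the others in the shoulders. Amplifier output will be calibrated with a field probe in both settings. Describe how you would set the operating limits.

Model answer. A mismatch in delivered amplitude is the obvious worry, but the probe calibration covers it. The weakness is that the limits would be obtained with one posture and population and applied to another. Where sensitivity varies steeply with either, even accurate measurements transfer badly, and they need not fail equally on every axis.

Here the shoulders block inward movement, so unverified heads probably lie too far out. The volunteers are also older than the participants. Both tend to raise thresholds, producing limits that permit unintended stimulation.

The face-stimulating left-right axis is most affected. Its scanner threshold can fall far below bench and simulated values while the others roughly agree. It climbs fastest with age, and by about 20 mT/m per centimeter footward in one coil.

I would therefore measure it first in the scanner, in 20–30 people aged 18–40. I would use the real RF coil at deepest insertion and measure the glabella's offset from isocenter on localizers. At several rise times, I would increase amplitude to first sensation, repeating 2 and 4 cm footward. After logistic regression including age and offset, and retaining people who felt nothing, I would set limits below the median for the youngest users at full depth.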